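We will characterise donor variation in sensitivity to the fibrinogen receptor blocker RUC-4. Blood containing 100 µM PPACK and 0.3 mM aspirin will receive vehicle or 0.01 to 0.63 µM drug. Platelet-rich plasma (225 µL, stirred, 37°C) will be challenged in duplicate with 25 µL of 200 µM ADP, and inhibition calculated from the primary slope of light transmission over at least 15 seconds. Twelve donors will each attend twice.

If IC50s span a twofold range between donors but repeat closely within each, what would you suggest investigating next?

Close agreement between visits tells me that something stable differs between donors, though it needn't be the receptor's affinity for RUC-4. PPACK preserves divalent cations, avoiding variable chelation by citrate, while aspirin and the early slope limit secondary amplification. The final ADP concentration is a strong 20 µM. The measurement itself looks sound.

My first concern is that the dose is added to whole blood, while platelets respond to free drug in plasma. If RUC-4 stays largely outside red cells, haematocrits of 36% and 50% give plasma concentrations of about 1.6 and 2.0 times nominal. That is a roughly 1.3-fold difference, which would repeat within donors and make those with higher haematocrit look more sensitive. It could explain part of a twofold range, but not all of it.

Next I wonder whether platelets bind enough drug to deplete it. At roughly 80,000 receptors each and 150 to 400 million platelets per millilitre, blood contains about 20 to 50 nM receptor. Half occupancy consumes about 10 to 25 nM. If IC50s lie near the middle of the dilution series, around 80 to 100 nM, that 15 nM difference is another modest contribution. It would dominate only if they lay near the bottom. Still, low haematocrit and a high platelet count together could give roughly a 1.5-fold shift.

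I would therefore accept the variation as real and first compare IC50 with haematocrit, platelet count and αIIbβ3 number per platelet, ideally measuring free plasma RUC-4 as well. I would then dose platelet-rich plasma directly at matched counts. I expect that to narrow the spread without necessarily removing it. For any remainder, swapping platelets and plasma between the extreme donors would separate plasma factors, such as protein binding or magnesium competing with RUC-4, from platelet ADP responsiveness. Receptor sequencing would come after that.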